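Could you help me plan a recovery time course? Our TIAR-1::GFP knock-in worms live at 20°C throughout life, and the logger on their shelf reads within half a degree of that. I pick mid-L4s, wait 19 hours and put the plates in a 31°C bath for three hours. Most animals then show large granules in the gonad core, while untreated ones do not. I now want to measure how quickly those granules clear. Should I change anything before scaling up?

Keep your preparation as it is. The thing I would look for is growth at 24°C, which is common for germline reporters and leaves very few animals able to form large core granules. Your logger shows lifelong growth at 20°C, so that concern does not apply.

1. Stage the worms as you do now, with a separate seeded plate for each time point.
2. Seal and heat the plates as usual, staggering them so that imaging does not fall behind.
3. Image one plate immediately. Return the others to 20°C and sample hourly for five hours, since clearance should take about four.
4. Mount fresh animals each time, so that prolonged mounting does not add another stress. Include unheated worms at the start and end.
5. With fixed size cutoffs, record whether each core contains large granules, small ones or none. Exclude perinuclear P granules and keep oocyte scores apart.

Plot the fraction of animals with large core granules against recovery time, and repeat on separate days to estimate the variation.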